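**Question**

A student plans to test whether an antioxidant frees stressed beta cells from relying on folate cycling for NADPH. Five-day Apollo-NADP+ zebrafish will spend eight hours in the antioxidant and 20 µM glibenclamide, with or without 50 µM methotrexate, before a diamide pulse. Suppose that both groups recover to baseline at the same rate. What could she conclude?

**Model answer**

The argument rests on an inhibitor doing only one thing for many hours. Linked processes often respond too, and their effects get booked to the intended target. In leaves, streptomycin given to block photosystem repair also slows removal of a protective pigment, apparently indirectly.

Here the linked process may be NADP+ synthesis. Prolonged methotrexate can inhibit NAD kinase, possibly preventing stress from producing the extra NADP+ that folate cycling would reduce. Whatever the mechanism, eight-hour co-treatment gives normal-looking plateaus even without an antioxidant. She could therefore credit a useless compound, and can conclude nothing about protection.

She should keep eight hours of glibenclamide, with and without antioxidant, and give 50 µM methotrexate or vehicle only in the final hour, using 10 to 15 fish per group. Without antioxidant, this lowers the recovery plateau but doesn't detectably alter the half-time. Her claim would be supported if that plateau deficit were significantly smaller in fish given the antioxidant.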